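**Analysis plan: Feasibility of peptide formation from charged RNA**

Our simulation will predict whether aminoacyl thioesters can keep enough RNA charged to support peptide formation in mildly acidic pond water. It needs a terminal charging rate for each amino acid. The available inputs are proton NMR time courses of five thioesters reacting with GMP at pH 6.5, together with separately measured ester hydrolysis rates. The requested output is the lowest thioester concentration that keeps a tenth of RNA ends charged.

The charging rates must be remeasured before that threshold is calculated. GMP's phosphate monoester makes its diol much less reactive than an RNA terminus, probably because extra charge raises the pKa. Those inputs would exaggerate the thioester requirement and could make a workable scenario look impossible.

We will use unprotected adenosine, since nucleosides behave much like RNA's phosphodiester-bearing residue and undergo little 5′-acylation. Reactions will contain 20 mM nucleoside, or 2 mM if solubility requires, and 200 mM free-amine thioester in 0.5–1 M MES at pH 6.5 and room temperature. Over at least 24 hours, we will divide the combined H1′ integrals of the 2′-, 3′- and bis-esters by those of all nucleoside species. Fits allowing for hydrolysis will supply the rates.

Because laboratories do not all find the same pattern, we will compare adenosine with AMP directly and check predicted charging on a labelled duplex, using cold denaturing gels near pH 5. Closely ranked amino acids will be treated as unresolved, and thresholds will not be extended to overhangs or catalytic folds.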